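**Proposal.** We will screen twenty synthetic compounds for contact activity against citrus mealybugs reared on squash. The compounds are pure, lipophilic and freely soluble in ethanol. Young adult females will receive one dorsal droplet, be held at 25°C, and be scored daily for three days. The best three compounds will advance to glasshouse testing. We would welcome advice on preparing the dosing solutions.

**Review.** The screen infers potency from material deposited on a well-protected surface. Wherever entry is restricted, such a test measures access along with activity, and understates susceptibility. Antibiotic testing offers an example: an active drug can fail against bacteria in implanted tubing unless the tubing is first slit open, probably because host tissue blocks the way in.

A mealybug's wax coat and cuticle could protect it in a comparable way. You might then discard compounds that would perform well once formulated for the glasshouse.

Please do not choose the vehicle on solubility alone. On citrus psyllids, a lipophilic insecticide can be fully dissolved yet seem inactive until a trace of nonionic surfactant is supplied, probably because it needs help to spread and penetrate. Start with 0.01% Tween-80 in ethanol, made by diluting a 1% solution a hundredfold. That level is not established for mealybugs, so pilot a few compounds at matched doses with and without it, against separate vehicle controls, and require control mortality below 10%. If it helps, use it for every stock, dilution and control. Turn to other adjuvants, other solvents or higher doses only if both versions fail.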